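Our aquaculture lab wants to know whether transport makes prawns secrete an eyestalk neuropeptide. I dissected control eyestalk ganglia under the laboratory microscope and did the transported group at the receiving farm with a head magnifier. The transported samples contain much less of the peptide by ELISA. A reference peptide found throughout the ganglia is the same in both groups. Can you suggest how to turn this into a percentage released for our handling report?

A reference peptide reports recovery only for the places it occupies. Yours is spread through the ganglia, whereas many eyestalk hormones accumulate in the tiny sinus gland. Missing that gland at the farm could remove the target and spare the reference. The same geometry lets incomplete crab pericardial organs appear about 95% depleted of ecdysis-triggering hormone, although that figure does not transfer to prawns.

Begin by mapping both peptides with whole-mount double immunolabeling. If the target is localized, repeat the collection with a microscope at both sites. Record whether its storage region is intact before extraction, drop specimens solely on that basis, and count those dropped from each group. Deliberately remove the region from some extra controls to find how large a false decline can be.

Use only complete specimens for 1 − (transported content / control content), and sample hemolymph during transport to test secretion directly. Your current report should list recovered amounts, name unequal dissection as a possible explanation, and offer no release percentage.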